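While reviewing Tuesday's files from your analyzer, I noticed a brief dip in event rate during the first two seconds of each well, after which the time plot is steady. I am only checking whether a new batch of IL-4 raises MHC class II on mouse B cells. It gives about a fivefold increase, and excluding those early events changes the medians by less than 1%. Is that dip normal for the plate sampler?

Yes, a brief dip at the start of each well is normal for a plate sampler. The flow takes a moment to settle as the sample reaches the flow cell. With a steady trace afterward and medians that move by less than 1%, your fivefold increase stands, and the new IL-4 is clearly active. There is no need to rerun anything.

For future plates, a simple routine is enough:

1. Either leave those events in or apply the same time gate to every well, dropping the first two or three seconds.
2. Keep comparing median MHC class II on live, single B cells against untreated cells from the same plate. Around 5,000 to 10,000 B cells per well is plenty.
3. Glance at the time plots, and let us know if you see gaps in the middle of a well, drifting fluorescence or a dip that lengthens across the plate. Those can indicate bubbles or a partial clog.

If you also need to know whether the new batch is as potent as the old one, run them side by side at about 0.1, 1 and 10 ng/mL, since a saturating dose can hide a difference. Otherwise, freeze it in single-use aliquots and carry on.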